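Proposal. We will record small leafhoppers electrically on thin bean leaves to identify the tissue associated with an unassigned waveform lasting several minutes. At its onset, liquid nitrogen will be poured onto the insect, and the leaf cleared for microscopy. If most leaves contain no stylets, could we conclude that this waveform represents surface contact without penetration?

Review. Timing might seem the weak point, but a waveform lasting minutes gives ample opportunity to pour. My concern is that absence is scored after a forceful wash. Liquid can remove weakly secured objects, leaving a surface that looks as though they were never there. Ionic liquids do this to thin carbon films, exposing support that was fully coated beforehand.

Your insect could go the way of that film. Direct nitrogen tends to dislodge aphids and extract their stylets. If leafhoppers respond alike, real penetrations would be scored as surface contact.

Please suspend the insect beneath the leaf and pour on the opposite face, recording throughout. Even this retains aphid stylets in only one of every two or three attempts, so mostly empty leaves would still prove little. Measure your own retention by freezing during a known ingestion waveform, and compare the unassigned waveform against that baseline.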